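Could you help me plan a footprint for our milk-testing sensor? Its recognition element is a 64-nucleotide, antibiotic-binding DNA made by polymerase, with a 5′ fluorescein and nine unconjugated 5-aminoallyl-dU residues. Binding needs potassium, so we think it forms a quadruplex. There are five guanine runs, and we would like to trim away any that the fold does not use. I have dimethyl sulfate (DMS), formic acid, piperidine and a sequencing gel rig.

Begin by drawing a predicted gel with all nine aminoallyl-dU residues (X) shown as bands. After piperidine, X is cleaved in both chemistries, so your formic acid lane will be A+G+X and your DMS lanes G+X. Draw each product at n−1 nucleotides for cleavage at residue n.

If you left thymine-like gaps there, each X would displace all the higher labels by another purine or guanine toward the 3′ end. You could also mistake an X for an accessible guanine and trim a run that the sensor needs. With the drawing ready, proceed as follows.

1. Anneal equal samples in 50 mM potassium chloride and 50 mM lithium chloride. Lithium is your reference because it supports quadruplexes poorly.
2. Add DMS to roughly 1% for two minutes at room temperature, reducing the exposure if necessary to keep most DNA full length. Quench and precipitate, then incubate in 1 M piperidine for 30 minutes at 90 °C.
3. Load these alongside untreated strand, strand given only piperidine, and a formic acid ladder prepared from the modified sensor itself.
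4. Match a distinctive cluster to your drawing, as the bottom bands may be absent. Call ladder-only bands A, and use your sequence to divide the shared bands into G and X.
5. Verify that the readable ladder has one band per A, G and X, leaving spaces at C and any unmodified T.
6. Subtract background and divide by each lane's total signal. Report 1 − (potassium/lithium) for each guanine, and flag X positions without scoring them.

X cleavage is only thinly documented, with no established mechanism or intensity. A band in the piperidine-only lane means that cleavage there needs neither DMS nor acid, but an empty lane does not exclude X bands elsewhere. Before trimming on a doubtful assignment, probe an all-thymine version and see which bands leave the pattern.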